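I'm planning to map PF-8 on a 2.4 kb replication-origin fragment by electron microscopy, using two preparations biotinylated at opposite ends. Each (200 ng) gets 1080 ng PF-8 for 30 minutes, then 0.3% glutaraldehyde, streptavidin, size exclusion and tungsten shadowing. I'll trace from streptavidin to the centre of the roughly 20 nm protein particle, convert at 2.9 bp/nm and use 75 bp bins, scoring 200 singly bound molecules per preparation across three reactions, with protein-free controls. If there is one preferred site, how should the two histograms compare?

I start with the geometry. At 2.9 bp/nm the fragment is roughly 830 nm long, and each 75 bp bin covers about 26 nm. A site x bp from one end lies 2400 − x bp from the other, so swapping the labelled end should reflect the distribution about 1200 bp.

My main question is whether PF-8 changes the apparent DNA length, since wrapped or compacted DNA would be missed in tracing. A 20 nm particle covers about 60 bp of straight DNA, which tracing to its centre already allows for. Even a full turn around its outside would hold only roughly 180 bp, leaving about 120 bp uncounted, or 60 bp from each direction. That is less than one bin per histogram, and I have no particular reason to expect a processivity factor to wrap that much. Moving a peak by several bins would require a hidden loop or extensive coating, both unlikely on molecules carrying one compact particle. Comparing their full contour lengths with the protein-free controls would reveal either, and would also check the conversion factor.

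Tracing error and variable spreading of a few percent would amount to a few tens of base pairs, growing with distance from the label. That broadens a peak without erasing it. With 200 molecules in 32 bins, uniform binding gives about six per bin, so a site holding even a quarter of the particles should stand out.

I therefore expect mirror-image histograms, each with one main peak, whose positions sum to about 2400 bp within a bin or two. A site 600 bp from one end would appear near 600 bp in one preparation and 1800 bp in the other, with the more distant peak somewhat broader. Replotting one as 2400 minus distance should superimpose them. The unreflected peaks would coincide only for a central site.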